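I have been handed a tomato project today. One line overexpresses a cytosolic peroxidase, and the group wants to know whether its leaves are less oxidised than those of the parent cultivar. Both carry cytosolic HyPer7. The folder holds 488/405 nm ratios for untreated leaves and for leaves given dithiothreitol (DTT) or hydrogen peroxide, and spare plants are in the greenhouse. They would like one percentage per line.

My instinct is to let each line's DTT ratio define its zero. But DTT can oxidise HyPer7 in tissue with extra peroxidase, probably because reductive stress provokes peroxide production. That would lift the zero and make the overexpressor look more reduced, which is just the answer everyone expects. I know of no evidence in tomato, so I must check.

First I will infiltrate both lines with 10 mM DTT or buffer and read at three minutes. Wherever DTT fails to lower the ratio, I will discard it. My alternative is cytosol-targeted ascorbate peroxidase alone, tested against a control without it. The single treatment that reproducibly lowers the ratio most supplies Rmin.

Extra peroxidase may also blunt the maximum, so I will confirm saturation with 0.1–10 mM peroxide. With sound endpoints, I can calculate 100 × (R − Rmin)/(Rmax − Rmin). Without a valid minimum, I will use the parent's endpoints throughout and label the scale accordingly. If the maxima differ too, I will simply report ratios relative to the buffer-treated parent.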